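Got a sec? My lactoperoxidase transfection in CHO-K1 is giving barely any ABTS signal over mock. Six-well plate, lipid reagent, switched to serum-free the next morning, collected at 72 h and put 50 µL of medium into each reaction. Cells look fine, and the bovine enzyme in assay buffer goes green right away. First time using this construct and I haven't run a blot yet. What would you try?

My best bet is too little heme-loaded enzyme, but check the medium first, because your bovine control has only shown that the assay works in buffer. Spike a small, just measurable amount into 50 µL of mock medium and into buffer, and compare rates at 414 nm. Then blot the lysate and tenfold concentrated medium, looking near 80 kDa.

- If the spike is suppressed, the medium is interfering. Pyruvate consumes peroxide, and ascorbate or thiols bleach the product. Exchange into assay buffer with a 30 kDa spin filter.
- If the spike works and the medium has a band, suspect poor heme loading. Add 5 µM hemin or 0.5 mM 5-aminolevulinic acid at the medium change. Treat the mock identically and exchange the buffer, since free hemin oxidises ABTS.
- If the band is only in the lysate, check the signal peptide and that no tag precedes it, then try 32 °C to help folding.
- If there's no band, sequence the plasmid, check delivery with GFP and confirm that the antibody recognises your protein.

Next round, I'd supplement heme, concentrate and exchange regardless, then assay with 1 mM ABTS and fresh 0.1 mM peroxide at pH 5.5, with no azide. If it's still faint, try the more sensitive Amplex Red, or move to HEK293T or a stable pool, as transient CHO-K1 yields are often low.

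If secreted protein stays inactive despite heme, try culturing with and without 0.5 µM catalase, renewed daily. Peroxide generated in culture irreversibly inactivates myeloperoxidase, though lactoperoxidase may differ. Remove the catalase by immunocapture or cation exchange before assaying, since it consumes peroxide and the spin filter retains it.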